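Disabling something often leaves part of it working, and a generous assay can turn that part into a large signal.

Malaria researchers estimate how much antibody targets the surface protein PfEMP1 by silencing its genes and measuring the binding left on infected red cells. The silenced parasites probably still display some, so other targets get too much credit. Parasites unable to export the protein give a lower baseline.

Enzymologists test whether a cysteine anchors an iron-sulfur cluster by replacing it. After the cluster is chemically rebuilt, the enzyme can remain quite active, probably because excess ingredients fill the weakened site. A real anchor looks unnecessary until double and triple replacements are compared.

In both, an incomplete loss makes the outcome seem independent of what was disabled.

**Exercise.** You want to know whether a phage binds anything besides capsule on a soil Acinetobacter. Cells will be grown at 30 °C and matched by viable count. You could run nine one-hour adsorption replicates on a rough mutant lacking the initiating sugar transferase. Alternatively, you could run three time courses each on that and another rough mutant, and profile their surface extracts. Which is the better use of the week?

**Solution.** The single deletion corresponds to the silenced genes or the replaced cysteine. Any capsular material that survives it could bind phage and inflate the apparent share of other receptors. Nine replicates would only measure that error precisely.

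Take the second design. In Klebsiella, rough, plaque-resistant mutants, even ΔwcaJ, can keep large polysaccharide and adsorb most phage in an hour, while others that look alike bind almost none. The link is correlational and varies among laboratories, so test it in Acinetobacter. Sample at 10 and 60 minutes against cell-free controls. Separate polysaccharide from about 10⁹ CFU by 12% SDS-PAGE, including wild type, and stain with alcian blue. Pursue another receptor if binding persists where no polymer is detectable.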